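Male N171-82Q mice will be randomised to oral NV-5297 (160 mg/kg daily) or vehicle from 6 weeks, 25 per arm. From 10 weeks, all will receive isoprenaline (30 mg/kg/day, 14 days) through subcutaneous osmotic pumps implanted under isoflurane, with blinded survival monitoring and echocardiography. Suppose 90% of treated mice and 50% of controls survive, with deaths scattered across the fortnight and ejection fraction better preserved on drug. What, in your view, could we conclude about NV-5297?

The first thing I'd weigh is whether anaesthesia, surgery and carrying a pump could kill these fragile mice independently of isoprenaline. Both arms undergo the same procedure, so that would not invalidate the comparison, but it could change its meaning. To explain the gap, the procedure would have to kill about ten more controls than treated mice. That is unlikely for a brief implantation at 10 weeks, before end-stage disease. Perioperative deaths should also cluster in the first few days, whereas yours are scattered, and the ejection fraction points independently to the heart. Saline pumps would quantify this background, but aren't essential to the treatment comparison.

Echocardiography also samples only survivors. However, losing the sickest controls should flatter that group and shrink the difference, so this is unlikely to create your result.

You could reasonably conclude that NV-5297, started at 6 weeks, improves survival and preserves systolic function in male N171-82Q mice under sustained beta-adrenergic stress. Mortality falls from about 50% to 10%, although the size of that benefit is imprecise with 25 per arm. Cardiac protection is the likeliest explanation for the survival gain. Whether the drug acts directly on the heart through mTORC1, or extends lifespan without the challenge, would need separate experiments.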